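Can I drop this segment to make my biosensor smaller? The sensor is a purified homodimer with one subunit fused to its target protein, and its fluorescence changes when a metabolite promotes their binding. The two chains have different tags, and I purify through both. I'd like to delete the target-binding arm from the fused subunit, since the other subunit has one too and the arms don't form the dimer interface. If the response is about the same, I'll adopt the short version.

First find out whether the short version stays in one piece while you use it. Let both versions sit in measurement buffer, at working concentration and temperature, for a complete read. Gel-filter them, then get a light-scattering mass or a gel-based chain ratio for every peak. Retention alone can fool you, and your tags only vouch for the moment of capture.

I ask because the same sort of cut in tethered MglA–MglB makes part of the complex come undone, leaving free full-length dimers that run just where the intact complex does. GDP release looks nearly fine even though other activities are impaired. My bet is that the loose dimers stand in for the deleted piece. Something similar could be hiding behind a good response from your sensor.

Also try removing the arm from the unfused subunit, which MglA–MglB tolerates, and include double-deletion and unfused controls. Compare response speed and dose dependence with the original, as well as amplitude. Adopt whichever short version stays assembled and performs, and keep the original if neither does.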